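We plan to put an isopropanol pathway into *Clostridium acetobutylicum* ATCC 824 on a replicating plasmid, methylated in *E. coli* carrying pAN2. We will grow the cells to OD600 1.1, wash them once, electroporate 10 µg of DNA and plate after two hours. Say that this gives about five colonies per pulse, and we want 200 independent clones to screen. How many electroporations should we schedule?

Each colony comes from a transformed cell that reached a plate, so colonies = E × µg of DNA × fraction plated, where E is transformants per microgram. Five colonies from 10 µg, all plated, gives E = 0.5, which implies forty pulses.

That calculation treats E as fixed, but it depends heavily on how you handle the cells. In this strain, the following changes together can raise it roughly 3,000-fold:

1. Harvest at OD600 0.2–0.25, growing more culture if you need more cells.
2. Wash twice in ice-cold anaerobic sucrose-phosphate buffer.
3. Add DMSO to 10% (w/v), even for immediate use.
4. Recover for at least four hours in anaerobic 2×YTG at 37°C after the pulse.

Make all four changes, since none has been shown to deliver the gain alone. You need only a fortyfold rise for one pulse to suffice.

Results differ between labs, so prepare cells both ways, use the same plasmid stock and calculate E from plated dilutions. If the new preparation clearly wins, confirm it with a second batch and adopt it; otherwise keep yours. Then schedule 200 ÷ (10 × E) pulses, rounded up.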